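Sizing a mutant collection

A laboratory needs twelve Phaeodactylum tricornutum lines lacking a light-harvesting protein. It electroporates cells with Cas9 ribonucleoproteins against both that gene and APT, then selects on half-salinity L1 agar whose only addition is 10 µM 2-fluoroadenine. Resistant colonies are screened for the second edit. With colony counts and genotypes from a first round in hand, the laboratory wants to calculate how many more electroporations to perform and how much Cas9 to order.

The calculation should wait until the selection agar contains 5 µg/ml adenine. Plates with 2-fluoroadenine alone recover substantially fewer APT knockouts, so the existing counts would inflate the order.

The supplement is easily overlooked, because knockouts lack the enzyme that salvages adenine and wild-type cells are harmed by it. Neither fact predicts how freshly edited cells fare under selection. More of them form colonies, for unknown reasons, and the drug continues to suppress unedited cells.

To obtain a planning figure, rest one electroporation without selection for about two days. Divide it equally between drug plates with and without adenine, and treat a guide-free control likewise. This check matters because evidence on the size of the benefit is limited. After at least two weeks, confirm that the controls are clear, restreak the colonies, and genotype both alleles of each gene.

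Multiply the supplemented colony count by the fraction with both genes fully disrupted, then double it to represent a whole electroporation. Divide twelve by this figure and round up, allowing extra for variation between rounds.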